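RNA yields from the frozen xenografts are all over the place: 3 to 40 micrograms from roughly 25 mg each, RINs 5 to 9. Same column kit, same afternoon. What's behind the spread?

The likeliest cause is the tissue itself. A 25 mg piece of viable rim is packed with RNA, whereas the same weight of necrotic core gives little, and that little is degraded. Plot yield against RIN and mark tumor size and treatment group. If both are low in the largest tumors, necrosis is the favorite, and a matching H&E should confirm it. Clustering by treatment could mean a drug effect, so check before excluding samples.

Next comes slow freezing or thawing during weighing, which you'd suspect if RIN follows harvest or handling order. Keep pieces on dry ice, use chilled tools, and homogenize the moment they touch lysis buffer.

Low yield with a good RIN points instead to incomplete homogenization or a clogged column, since 25 mg is near the limit for many mini kits.

I'd re-extract two good and two poor tumors using 10 to 15 mg of rim in 600 µL of lysis buffer, with reducing agent as the kit directs. Bead-beat thoroughly and spin out debris before loading. For fibrous or fatty pieces, use TRIzol followed by column cleanup.

If some remain near RIN 5, check DV200 and use ribosomal depletion for the whole sequencing set, or short amplicons for qPCR. At the next harvest, snap-freeze small, trimmed pieces so you never have to cut them frozen.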